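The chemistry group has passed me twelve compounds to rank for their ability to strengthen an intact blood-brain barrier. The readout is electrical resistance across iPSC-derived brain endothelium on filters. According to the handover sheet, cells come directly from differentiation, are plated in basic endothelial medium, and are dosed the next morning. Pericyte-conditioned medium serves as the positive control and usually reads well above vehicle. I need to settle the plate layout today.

I should plate with 10 µM Y-27632, fresh cells included, and wash it out of both compartments at 24 hours, before dosing. Otherwise vehicle wells may sit at half their attainable resistance, and I could end up ranking compounds by how well they relieve replating stress. Our positive control may be doing exactly that.

This is untested for our compounds, so I'll repeat each condition on cells plated without the inhibitor. Hits must outperform stable, inhibitor-plated vehicle wells. Anything that just lifts the untreated cells toward that level gets labeled as rescue.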